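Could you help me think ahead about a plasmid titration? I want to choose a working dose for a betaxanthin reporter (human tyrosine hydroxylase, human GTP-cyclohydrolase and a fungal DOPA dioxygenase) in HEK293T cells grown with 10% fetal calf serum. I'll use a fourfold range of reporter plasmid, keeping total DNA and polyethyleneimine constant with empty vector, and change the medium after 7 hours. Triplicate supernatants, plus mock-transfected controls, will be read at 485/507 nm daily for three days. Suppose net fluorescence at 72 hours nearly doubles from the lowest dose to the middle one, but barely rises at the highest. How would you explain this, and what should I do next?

Plasmid titrations are usually interpreted as they would be for protein reporters, whose signal tracks the amount of protein made. Betaxanthin is instead a metabolic product that also needs tyrosine, tetrahydrobiopterin and oxygen. Once expression capacity or one of these supplies becomes limiting, extra plasmid adds little.

The method also assumes that the reporter leaves its host healthy, and L-DOPA can oxidize to peroxide and quinones. To explain this plateau, however, doubling the plasmid would have to nearly halve the productive cell mass over the run. That is unlikely when L-DOPA forms gradually, is consumed by the dioxygenase and enters medium containing protective serum. Constant DNA and polyethyleneimine also keep transfection stress comparable.

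Finally, a coloured product can absorb its own excitation light. This would flatten the response substantially only if absorbance reached several tenths across the well, which a dilution would readily reveal.

The likeliest explanation is ordinary saturation of expression or pathway flux, and the middle dose is the sensible working choice. The next step is to confirm that the highest-dose supernatant dilutes linearly in mock medium and that viable cell counts resemble the mock. If later experiments must detect increases in expression, the lowest dose leaves more headroom.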